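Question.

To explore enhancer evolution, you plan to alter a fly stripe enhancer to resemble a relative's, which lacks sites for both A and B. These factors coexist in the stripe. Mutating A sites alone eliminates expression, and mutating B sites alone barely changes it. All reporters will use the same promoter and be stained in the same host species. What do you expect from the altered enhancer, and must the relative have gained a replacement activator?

Model answer. Differences between the species' proteins are not a concern, because every reporter is tested in one host.

The difficulty lies in predicting a larger loss from two smaller ones. A crippled system may be held down by a component it still contains, and recover when that goes too. For example, a receptor that displays poorly on yeast can improve when a hydrophobic stretch is trimmed away, probably because it aggregates less.

Here the A mutant still contains B sites. If those cause its silence, I would underestimate the altered enhancer and search for a replacement activator that never had to evolve.

Either outcome is therefore possible. A may prevent B from repressing, which would also explain why B's sites seem inert alone. The altered enhancer is the deciding double mutant, and I would assign no roles before staining it alongside the wild type and both singles, normalised to a co-stained reference. A restored stripe would indicate counter-repression, with no replacement needed. A blank would leave A a plausible activator.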